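A dark patch in a culture infected with a fluorescent reporter virus is easily read as uninfected. It may instead be a mass of fused, dying cells that have lost their fluorescence. A nuclear stain reveals these clusters, which represent the most advanced infection in the dish.

Similarly, probes that bind T cell receptors can find fewer specific cells in a tumour than a cytokine assay does, after vaccination against a self antigen. The impaired cells probably have too few or too weak receptors to hold the probe. In both cases, being badly affected makes a cell harder to detect.

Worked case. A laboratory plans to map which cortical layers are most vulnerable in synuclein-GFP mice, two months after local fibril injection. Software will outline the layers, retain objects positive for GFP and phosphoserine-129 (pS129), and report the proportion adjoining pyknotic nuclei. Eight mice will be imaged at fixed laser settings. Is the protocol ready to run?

The pS129 filter occupies the position of the reporter and the probe. A small subset of inclusions lacks pS129 and often accompanies pyknosis, although nobody knows why. The filter will understate death, and a badly affected layer could appear resistant.

Two revisions are needed. First, detect inclusions as intense, compact or flame-shaped GFP, with thresholds from unseeded transgenic mice, and record pS129 afterwards as a property of each. Second, stain adjacent sections for GFAP and NeuN. Astrocytes can hold most inclusions by two months and survive far longer than affected neurons, so report each layer's pyknotic fraction by cell type.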